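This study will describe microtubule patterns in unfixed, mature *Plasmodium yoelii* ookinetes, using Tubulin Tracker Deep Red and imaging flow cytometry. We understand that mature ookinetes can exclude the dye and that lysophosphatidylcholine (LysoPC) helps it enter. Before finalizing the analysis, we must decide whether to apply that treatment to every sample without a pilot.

Our species is *P. yoelii*, whereas the misleadingly dark cells and their partial rescue are known from 24-hour *P. berghei* cultures, and even there laboratories' results differ. A pilot is therefore required. Half of one culture will receive 250 µg/mL LysoPC for 2 minutes and a wash before staining, and half will be stained directly, with early stages as a dye control. We will report labeled fractions without scoring dark cells as lacking microtubules. We will adopt LysoPC only if untreated ookinetes label poorly and treatment improves labeling while preserving shape.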